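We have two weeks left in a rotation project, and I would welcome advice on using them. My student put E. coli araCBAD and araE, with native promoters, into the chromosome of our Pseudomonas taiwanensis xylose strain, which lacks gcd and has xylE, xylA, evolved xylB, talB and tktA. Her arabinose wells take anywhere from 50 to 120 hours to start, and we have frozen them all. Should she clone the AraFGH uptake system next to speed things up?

Her time is better spent taking araE out. This background can grow well on arabinose with just araCBAD, whereas araE can hold it back even from one copy with native regulation. Adding AraFGH assumes that uptake is limiting and leaves the suspect in place. With lags this long and inconsistent, rule out a damaging component first.

In the first week, have her integrate araCBAD, with its divergent promoters intact, into the original xylose strain. She should also recover single colonies from wells founded by different clones, retest them, and send the fast starters for cassette sequencing. Different mutations that each break araE would be strong evidence against it.

In the second week, she should follow the rebuilt clones, the original clones and those isolates on arabinose, with glucose controls. Have her score lag separately from exponential rate, and require the rebuild to match the isolates on both.

The effect has not been consistent across labs, and the arabinose entry route is unknown. Include your lowest working sugar concentration, where added transport might still be needed.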